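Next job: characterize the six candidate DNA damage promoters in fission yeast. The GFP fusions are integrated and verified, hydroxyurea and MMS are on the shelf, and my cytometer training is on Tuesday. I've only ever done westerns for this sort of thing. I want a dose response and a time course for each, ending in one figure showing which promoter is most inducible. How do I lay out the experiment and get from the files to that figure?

Run one dose series per drug and sample it repeatedly, which gives you both dose response and time course. Rank the promoters by fold induction over time-matched untreated cells.

For the experiment:

- Bring the untagged parent and one reporter, with and without four hours in 12 mM hydroxyurea, on Tuesday. Save settings that keep everything on scale, with room for brighter strains.
- Grow all six strains and the parent at 30 °C in supplemented EMM, which fluoresces less than YES. Start log-phase cells at OD600 0.1 to 0.2, using 1 mL per well in shaken deep-well plates.
- Use one plate per drug, with strains in rows and doses in columns. Try 0, 1.5, 3, 6 and 12 mM hydroxyurea, and 0, 0.0025, 0.005, 0.01 and 0.02% MMS. Make hydroxyurea fresh and handle MMS in a fume hood.
- Sample at 0, 2, 4 and 6 hours, dilute into cold PBS and promptly record 10,000 to 20,000 cells. That is 140 samples per drug, so without a plate loader, run all doses at four hours and the time course at one dose.
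- Repeat on three separate days.

For the analysis:

- Load the FCS files into FlowJo, gate out debris and clumps, and export median GFP-A and FSC-A. Keep gates generous, since both drugs elongate cells.
- Subtract the parent's median at the same dose and time, then divide treated by untreated. Flag promoters starting near background, as their ratios are unreliable.
- Longer cells are brighter even without induction, so check that the ranking holds after dividing corrected GFP by FSC-A, your rough loading control. A constitutive GFP strain is an even better check.

For the figure, plot fold induction against dose at four hours and against time at one dose, with a row per drug and a color per promoter. Finish with a panel ranking peak induction, showing all three replicates.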